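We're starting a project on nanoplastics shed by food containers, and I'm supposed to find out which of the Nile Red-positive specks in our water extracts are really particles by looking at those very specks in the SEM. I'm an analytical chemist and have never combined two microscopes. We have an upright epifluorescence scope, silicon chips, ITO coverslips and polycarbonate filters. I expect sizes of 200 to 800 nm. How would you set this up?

I'd use the silicon chips, with fluorescence first and SEM second, since the beam damages both dye and plastic. Silicon is flat, conducts well enough to skip coating and suits an upright scope. ITO is useful if you need transmitted light. Polycarbonate takes up Nile Red and charges, so keep it for preconcentration.

Scribe an asymmetric L and several small crosses on each chip, then clean it. Dry on 1 to 2 µL of extract stained at about 1 µg/mL, aiming for specks at least 5 µm apart. Take a 10× overview including the marks, then 50× or 100× air images in both fluorescence and reflected light, if available.

In the SEM, find the L and follow your overview at 1 to 2 kV. Overlay the images in Fiji's BigWarp using six or more landmarks, and check the error on a spare one. Take sizes from SEM, as yours are near the optical resolution limit.

Practise with 500 nm fluorescent polystyrene beads, then run dye-only and full procedural blanks, because Nile Red itself forms specks. Finding a particle doesn't prove it is plastic: oligomers and additives also dry into stainable particles. EDS helps exclude minerals, and Raman before SEM can identify the larger ones.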